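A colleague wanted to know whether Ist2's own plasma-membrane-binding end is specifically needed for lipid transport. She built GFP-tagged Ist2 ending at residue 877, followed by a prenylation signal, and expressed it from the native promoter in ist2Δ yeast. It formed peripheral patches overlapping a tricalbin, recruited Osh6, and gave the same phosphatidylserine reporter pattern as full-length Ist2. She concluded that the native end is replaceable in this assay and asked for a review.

Her conclusion stands. Trouble arises when deleting that end leaves Ist2's long disordered tail loose, because the protein can then mislocalize and apparently aggregate instead of spreading through the ER. Relocating Osh6 therefore needs another design, such as an untested graft of its binding region onto an ER resident. Her prenylation signal, however, holds the tail at the plasma membrane, so both ends are anchored. Labs report mixed results with such constructs, which makes imaging your own worthwhile, and her tricalbin overlap supplies that check. She can report the result as planned.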